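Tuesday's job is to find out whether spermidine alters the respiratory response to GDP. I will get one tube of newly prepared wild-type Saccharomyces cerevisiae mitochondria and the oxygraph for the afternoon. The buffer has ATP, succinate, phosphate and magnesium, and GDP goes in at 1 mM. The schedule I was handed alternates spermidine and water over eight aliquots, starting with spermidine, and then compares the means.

That schedule could make spermidine look like an activator. Aliquot one may reach roughly 2.3 times baseline, while the rest stay near 1.25 times all afternoon. Starting with water would just reverse the bias.

So I'll spend aliquot one on untreated GDP and give it its own line in the report. From 15–30 minutes later, I'll repeat water controls until two successive baseline-subtracted responses match, then begin the balanced comparison and end on water. Only one laboratory's work supports this pattern, so my controls must demonstrate the plateau.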